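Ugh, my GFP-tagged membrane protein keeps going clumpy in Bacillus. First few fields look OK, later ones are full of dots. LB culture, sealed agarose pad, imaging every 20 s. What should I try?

Your cells are probably running out of oxygen. Under a sealed pad, Bacillus can lose membrane potential within minutes, which makes many membrane proteins cluster. Leave the pad unsealed with air around it, mount fewer cells, and image within five minutes. Keep the culture shaking and warm until then, at an OD600 of about 0.3.

Light damage is the other main suspect. Leave a fresh slide in the dark for your usual session length, then look at untouched fields. Dots everywhere point to the mounting, whereas dots only after repeated exposure mean you should cut the intensity and image every minute or two.

For longer movies, use a narrow agarose strip with air channels or a gas-permeable dish. If fresh cells also clump, lower expression and try monomeric msfGFP.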